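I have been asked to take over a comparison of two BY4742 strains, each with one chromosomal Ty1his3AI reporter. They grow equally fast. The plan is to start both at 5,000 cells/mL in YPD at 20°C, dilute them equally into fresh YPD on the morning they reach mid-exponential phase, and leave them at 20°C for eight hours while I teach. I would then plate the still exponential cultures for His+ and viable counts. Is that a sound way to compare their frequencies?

My first question is whether those extra hours could cost me part of the His+ fraction. I know that it does not always hold once it has built up. With this kind of strain, the apparent rate can drop about sixfold by early stationary phase, and the fraction can shrink when stationary cells are grown again overnight at 30°C. If either step were in the plan, I would want to change it.

These cells never reach stationary phase, however. They go from exponential growth into fresh YPD and keep dividing at 20°C. In this background, eight more hours under those conditions leaves the frequency essentially unchanged. Equal inocula, dilutions and growth rates also mean that the two strains will have gone through matching numbers of doublings.

I therefore have no reason to squeeze the plating in before class. I will sample afterward, plate straight away, and divide His+ colonies per mL by viable cells per mL, noting phase and doublings as usual. The plan is sound, and I will run it as written.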